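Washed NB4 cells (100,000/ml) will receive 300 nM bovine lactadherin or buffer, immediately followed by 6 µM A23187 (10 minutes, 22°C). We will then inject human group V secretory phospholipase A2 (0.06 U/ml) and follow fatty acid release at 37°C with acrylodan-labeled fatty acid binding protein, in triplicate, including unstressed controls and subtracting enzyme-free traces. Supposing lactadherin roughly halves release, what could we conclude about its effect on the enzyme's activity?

A23187 does more than carry calcium: it fluoresces in the region used to read acrylodan. However, it is equally present in both arms, and enzyme-free traces account for its background and for endogenous fatty acid release. It is unlikely to create a twofold difference.

Lactadherin could hide product by binding fatty acid, as albumin does. To halve the signal, it would need to compete with both the probe and the membranes. Its established affinity is for membrane phosphatidylserine, so this is unlikely at 300 nM unless the stock contains carrier albumin. An oleate addition with and without lactadherin would check this easily.

Because lactadherin is present during ionophore treatment, it could also alter vesicle shedding or membrane remodeling. Yet scrambling is driven by calcium entry, and lactadherin binds mainly after phosphatidylserine appears, so it should not prevent the stress response. Coating the exposed lipid is the simpler explanation, and 300 nM is ample for so few cells.

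The reasonable conclusion is that lactadherin inhibits group V enzyme activity on ionophore-treated NB4 membranes by about half under these conditions. Competition for phosphatidylserine-rich surface is the likeliest mechanism, although the experiment does not establish it or demonstrate direct action on the enzyme.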